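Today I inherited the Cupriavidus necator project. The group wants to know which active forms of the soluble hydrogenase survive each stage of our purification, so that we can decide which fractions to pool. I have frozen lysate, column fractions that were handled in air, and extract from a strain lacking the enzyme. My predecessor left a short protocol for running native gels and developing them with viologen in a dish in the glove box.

What would a blank position on that gel tell me? The box holds about 3% H2, so the dish gets roughly a thirtieth of what pure hydrogen supplies. Hydrogen is the substrate, and it also helps reactivate oxidized [NiFe] enzymes, which could matter after our aerobic columns. Forms respond unequally to a shortage, so I could discard a fraction holding an important one.

I need to stain under 100% H2. I will run equal loads on two cold, anoxic Blue Native gels, each with the negative strain. In the box, I will seal one into a gas-tight jar of anoxic buffer with 1 mM benzyl viologen. I will flush the jar with pure hydrogen at the vented manifold, keep it under that gas, and photograph through the wall until no further bands emerge. The second gel gets box gas, with identical dye and timing.

I know of support from only one cyanobacterial enzyme, so this pair will be my check. The jar gel decides my list, and its specific bands go for mass spectrometry.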